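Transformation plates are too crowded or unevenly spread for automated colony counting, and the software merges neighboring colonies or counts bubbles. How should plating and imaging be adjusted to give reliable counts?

Fix the plating first, because software can't reliably separate colonies that have grown together. Aim for about 30 to 150 colonies on a 90 mm plate.

- For crowding, plate 100 µl each of undiluted, 1:10, 1:100 and 1:1,000 recovery culture in duplicate. Mix well and change tips between dilutions. Refrigerate the remainder for a rough replating the next day if you miss the range.
- For even coverage, pour plates on a level surface and dry them with the lids ajar in a hood for 15 to 30 minutes. Spread immediately with five to ten sterile glass beads, shaking in several directions, since swirling drives cells to the rim. Let the liquid absorb before inverting.
- For bubbles, mix the agar gently, pour at about 50 to 55°C and pop any bubbles before it sets.
- For merging, image when colonies are about 0.5 to 1 mm across. If ampicillin satellites interfere, use carbenicillin and shorten the incubation.

Image with the lid off and condensation wiped away, against a matte black background with diffuse, low-angle lighting. Fix the camera height, focus and exposure, and label plates on the side so that writing isn't counted.

In Fiji, OpenCFU or your counter's software, mask the rim, subtract the background and set a minimum size. Apply watershed splitting before filtering on circularity, or touching pairs will be discarded. Bubbles are round too, so reject them by their clear centers or by comparison with an image taken before incubation. Correct for any substantial area you mask.

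Check the settings against about ten hand-counted plates and one blank, aiming for agreement within roughly 10%, then lock them. Undercounting that worsens with density indicates merging, while counts on the blank indicate artifacts.

For the plates you already have, correct the overlay by hand or count several representative sectors and report an estimate. Record confluent plates as too numerous to count.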